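Cells that escape a handicap tend to inherit the flask, and I'd like you to keep two examples in mind. Hamster mutants lacking a surface sugar can be overrun within weeks by cells that make it, whose origin is unknown. A protein that needs the sugar then binds mutant and parent alike, and the sugar seems irrelevant.

Similarly, a much-propagated yeast knockout can tolerate a drug that kills its freshly built counterpart, probably through compensating mutations. Whatever the mechanisms, in both cases the grown stock understates the effect of the original change.

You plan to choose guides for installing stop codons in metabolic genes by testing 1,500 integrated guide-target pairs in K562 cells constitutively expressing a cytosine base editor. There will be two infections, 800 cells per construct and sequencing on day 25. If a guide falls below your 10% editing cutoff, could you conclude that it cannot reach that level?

Your stock will also have grown for weeks before being judged. Cells with little editor activity could displace edited ones, as sugar producers displace mutants, perhaps because the editor is toxic. Editing in this system can slip, and replicates disagree, from about three weeks despite good coverage. You might reject a guide that would have passed earlier.

Harvest on days 10, 14 and 17, and use days 3, 6, 21 and 27 to check that this is the high, reproducible stretch. Pool the stable days' reads within each infection before applying your cutoff.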